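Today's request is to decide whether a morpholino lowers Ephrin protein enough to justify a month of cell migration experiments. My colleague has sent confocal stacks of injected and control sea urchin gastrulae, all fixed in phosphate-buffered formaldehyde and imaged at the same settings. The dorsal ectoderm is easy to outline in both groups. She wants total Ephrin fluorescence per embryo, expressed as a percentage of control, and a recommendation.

Before dividing one total by another, I need to know that the totals contain the ligand we care about. These probably miss most of it. The bulk of Ephrin signal belongs to cytonemes, delicate actin-containing processes reaching up to 15 µm into the blastocoel. Ordinary buffered formaldehyde fails to keep them, as do seawater formaldehyde and methanol, yet the ectoderm still looks right. I would be comparing the cell-body remainder, which need not fall in proportion to the whole.

I will ask for another round of injections and handle both groups identically.

1. I will make PEM fixative that day, beginning with 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at pH 6.8. This change of buffer matters most.
2. I will gather the live embryos into a minimal drop, because calcium carried over in seawater ties up EGTA.
3. They will sit in at least 20 volumes of fixative for 20 minutes at room temperature, followed by gentle PBS washes.
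4. Only the buffer choice and duration have a record in these embryos, so I will try the recipe on uninjected spares beforehand. Phalloidin should reveal long basal processes and an intact blastocoel, with seawater formaldehyde as my comparison.
5. I will block the experimental samples, stain for Ephrin and actin, and acquire matched stacks showing the ectoderm side-on. DIC will mark the basal surface, and my measurement region will extend at least 15 µm beneath it.
6. I will verify that Ephrin threads coincide with actin and estimate background from the ventral side, which has cytonemes without Ephrin.

Then I can divide the mean background-corrected signal in injected embryos by that in controls and multiply by 100. The old stacks stay out of this calculation, since intensities from different fixatives are not comparable. My recommendation will wait for the new ratio.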